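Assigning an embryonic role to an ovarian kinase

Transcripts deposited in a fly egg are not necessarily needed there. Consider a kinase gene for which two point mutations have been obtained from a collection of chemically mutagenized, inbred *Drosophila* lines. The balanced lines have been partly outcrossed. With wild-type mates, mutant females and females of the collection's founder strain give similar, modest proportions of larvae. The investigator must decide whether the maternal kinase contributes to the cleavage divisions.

Equal hatching does not imply equal development. Founder eggs may stop before completing one division, whereas mutant embryos may divide slowly and die later. A larval count treats these outcomes alike. Switching to heterozygous siblings is also insufficient, as their masking of recessive background faults can exaggerate the difference.

Begin by setting up three sets of mothers with males from one wild-type stock. Females carrying one copy of each mutant allele test the gene while complementing incidental mutations. Their balancer sisters show healthy hatching, and founder females expose the background.

Next, count unhatched eggs among 300 to 400 per set after 48 hours at 25°C, and subtract that fraction from one. Compare founder with sisters before considering the mutant. If both hatch well, or mutant eggs never hatch, staging matters less. A founder hatching only about half its eggs beside healthy sisters makes staging essential for judging a partial effect.

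To stage, take at least 150 eggs per cross from short laying periods, fixing at roughly 50 and 90 minutes of age. Count DAPI-stained nuclei and take the cycle as approximately 1 + log2(nuclei), so that 32 nuclei indicate cycle 6. Beyond cycle 8, estimate from nuclei at the periphery.

Then run an ordinal logistic regression with cycle as the response and maternal genotype and collection time as predictors. Test all three genotype pairs in ascending order of P against 0.0167, 0.025 and 0.05, ending at the first nonsignificant result.

The decisive step is to repeat this analysis after removing, from every genotype, embryos stalled where the controls show the background acts. Publish both fits and each fraction removed. The kinase is implicated when the controls converge and the mutant stays apart from both. A mutant that still matches the founder can be explained by background.

Little is known about how widely this early arrest occurs, so locate it afresh and apply no standard deduction. Should the kinase act at that same stage, only outcrossing or a rescuing transgene will separate the causes.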